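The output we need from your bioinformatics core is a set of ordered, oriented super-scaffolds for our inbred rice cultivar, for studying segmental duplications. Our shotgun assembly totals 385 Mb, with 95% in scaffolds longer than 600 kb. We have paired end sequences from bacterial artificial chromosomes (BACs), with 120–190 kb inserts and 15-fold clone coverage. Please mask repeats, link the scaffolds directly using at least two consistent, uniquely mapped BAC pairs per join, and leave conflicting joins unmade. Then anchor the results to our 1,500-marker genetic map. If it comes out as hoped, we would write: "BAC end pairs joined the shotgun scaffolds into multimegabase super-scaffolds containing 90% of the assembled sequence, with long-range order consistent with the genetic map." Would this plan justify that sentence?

A uniquely mapped BAC pair shows that two sequences lie about 120–190 kb apart in one clone, facing each other. The sentence requires such links to be both plentiful and true.

Fifteen-fold coverage means that about 15 clones span a typical point. If, for illustration, 60–70% of ends map uniquely, five to seven usable pairs remain across a short gap, and roughly 96–99% of such gaps receive at least two. Long gaps and repeat-rich regions, especially centromeres, will do worse, leaving some true neighbors unjoined.

The large scaffolds hold about 366 Mb, so there are at most about 610 of them. Even at that number, making 85–90% of the joins would give average lengths of 4–6 Mb. The 90% target is therefore plausible without the small scaffolds.

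False links could come from chimeric clones, but two independent chimeras are very unlikely to connect the same scaffold ends consistently. A clone could also jump over an intervening scaffold, but a 190 kb insert cannot skip one of 600 kb. That ambiguity arises only around the small scaffolds making up 5% of the sequence, where it would leave a gap or an unmade join.

Segmental duplications are the more serious source of consistent but wrong links, since a collapsed duplication can appear unique. However, links from its different flanks should conflict and be rejected. A surviving join between distant regions would then face an independent test, because the map averages one marker per 260 kb, or about a dozen in 3 Mb. It cannot verify fine order where recombination is low, or duplicate copy number, but the sentence claims only long-range consistency. Inbreeding largely removes alternative haplotypes as a further source of confusion.

The plan should proceed as written, and the hoped-for result would justify the sentence.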